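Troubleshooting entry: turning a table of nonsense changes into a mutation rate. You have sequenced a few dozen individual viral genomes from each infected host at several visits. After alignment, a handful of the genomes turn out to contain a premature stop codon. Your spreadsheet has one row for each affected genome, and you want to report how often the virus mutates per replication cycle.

Count mutation events, because counting rows can inflate the rate. Stop-bearing genomes can persist, probably using proteins from intact genomes in the same cell. First screen for host editing, seen as excess G-to-A changes at tryptophan codons in APOBEC3-preferred contexts. If it is present, analyse those sites separately, merging their repeats only with evidence of common descent. Elsewhere, pool each host's visits and count identical stops once, unless they clearly arose in different founder lineages. With tens of genomes, ordinary polymerase errors almost never produce the same stop twice.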